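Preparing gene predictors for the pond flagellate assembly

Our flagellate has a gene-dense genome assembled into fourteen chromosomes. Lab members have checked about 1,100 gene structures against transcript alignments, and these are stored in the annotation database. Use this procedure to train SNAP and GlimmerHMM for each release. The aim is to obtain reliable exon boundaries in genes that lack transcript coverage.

1. Set aside chromosome 6 for testing and 150 genes elsewhere for tuning, so that your choices cannot inflate the final score.
2. Export the other genes with 250-, 500- and 1,000-base flanks. This is the crucial step: the longest can cost SNAP up to about ten exon points, although GlimmerHMM may improve slightly.
3. Adjust exon positions and compare gene lists, because dropped genes would confound the comparison.
4. Build both predictors from every export and run them on the tuning genes' chromosomes. One program's preference does not predict the other's.
5. Inside curated start-to-stop intervals, divide exactly matched exons by reference exons for sensitivity, and by predicted exons for specificity. Ignore outside calls, which may be genuine.
6. Save each program's best export, judged on exons, because whole-gene scores can hide the damage.
7. Confirm the order with resampled training genes, since small gaps may be chance, then evaluate chromosome 6 once.
8. Repeat as curation proceeds. Support for any particular length is limited, and the penalty can grow with more genes.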